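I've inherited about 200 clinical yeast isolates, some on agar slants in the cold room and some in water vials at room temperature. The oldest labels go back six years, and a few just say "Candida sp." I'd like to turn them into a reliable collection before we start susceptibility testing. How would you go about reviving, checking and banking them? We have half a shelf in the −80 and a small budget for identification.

Work in batches of about 20, driest slants first, in a biosafety cabinet, since unknowns could include C. auris. Streak onto Sabouraud and chromogenic agar to reveal mixtures, incubating at 30 °C and 35 to 37 °C respectively. For nongrowers, cover slants with broth or culture the pelleted vial contents, allowing a week.

Purify each colony type and bank immediately, freezing a generous sweep in YPD with 20% glycerol. Master and working vials will fill about five boxes. Keep the masters in another freezer if possible.

Spend the budget on MALDI-TOF through a hospital laboratory, reserving ITS sequencing for failures. If money is tight, accept green colonies as presumptive C. albicans or C. dubliniensis and identify the rest.

Photograph the old labels, assign unique numbers, and keep the originals until the frozen stocks have regrown.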